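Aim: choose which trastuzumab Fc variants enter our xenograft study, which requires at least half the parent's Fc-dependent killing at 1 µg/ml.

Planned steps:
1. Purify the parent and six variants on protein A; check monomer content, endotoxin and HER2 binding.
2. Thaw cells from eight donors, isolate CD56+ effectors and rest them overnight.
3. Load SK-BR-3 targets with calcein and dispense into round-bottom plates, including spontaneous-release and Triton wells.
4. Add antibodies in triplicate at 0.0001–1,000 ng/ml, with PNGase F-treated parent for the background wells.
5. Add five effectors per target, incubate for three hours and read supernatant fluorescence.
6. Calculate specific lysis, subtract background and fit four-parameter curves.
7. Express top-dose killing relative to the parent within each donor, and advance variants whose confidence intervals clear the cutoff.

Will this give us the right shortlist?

The shortlist rests on a ratio of background-subtracted signals, so I need to account for the calcein in each. Dye reaches the supernatant through leakage, antibody-independent NK killing and Fc-dependent killing. Spontaneous-release and Triton wells handle leakage and scale, and three hours is a reasonable incubation. Overnight rest helps thawed effectors recover, while comparison within donors limits the effect of CD16 differences. Monomer, endotoxin and binding checks cover the main preparation faults.

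The top dose is probably saturating, so variants with weaker potency may resemble the parent. That does not undermine this decision, because the requirement is killing at 1 µg/ml, exactly the dose being compared.

What troubles me is the dye subtracted as background. PNGase F treatment greatly weakens CD16 binding, but digestion of folded IgG can be incomplete, and nothing here checks it. Trastuzumab can give half-maximal killing of HER2-rich SK-BR-3 cells at roughly a few ng/ml, with only a small fraction of receptors occupied. At 1,000 ng/ml, a small glycosylated remainder, or weak residual binding by densely packed Fc, could therefore cause appreciable lysis. Real Fc-dependent killing would then be subtracted at the very dose that decides the outcome.

That error does not cancel in the ratio. As a rough illustration, suppose the parent gives 60 percent lysis, a variant 40 and effectors alone 10. The variant retains 60 percent of the parent's activity and qualifies. If the treated parent gives 30, the same variant appears to retain only a third and fails. All eight donors would share the reagent, so tight confidence intervals would not expose the bias.

I would make one change: use effectors and targets with an equimolar, Fc-free trastuzumab Fab as each donor's background, made recombinantly so that no intact antibody remains. I cannot say how active the digested preparation would be, but I am fairly confident that subtracting it creates a real risk of rejecting qualifying variants near the cutoff.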